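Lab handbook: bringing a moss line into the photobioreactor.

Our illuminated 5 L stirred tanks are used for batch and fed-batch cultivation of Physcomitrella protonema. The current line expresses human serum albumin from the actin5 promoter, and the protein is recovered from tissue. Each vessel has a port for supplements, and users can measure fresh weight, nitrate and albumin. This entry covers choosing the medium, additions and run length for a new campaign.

1. **Leave sugar out of both medium and feed.** This choice matters most. Although a carbon supplement seems an easy route to more tissue, 1% glucose or sucrose can wipe out most of the product within two to three weeks, and glucose offers little extra growth in the light.
2. **Prepare Knop medium with microelements and 1 g/L MES at pH 5.5.** Inoculate at about 100 mg dry weight per litre and illuminate. Growing on sucrose in darkness yields hardly any product.
3. **Compare untreated runs with runs given 10 µM 1-naphthaleneacetic acid.** This auxin can increase product per gram severalfold. Expect similar effects from 2–10 µM and no further benefit from 50 µM. Never score success by caulonema, which sugar also induces.
4. **Vary the addition day.** Start around day 3 and compare later additions. Early dosing tends to help in fed-batch operation, but may not in semi-continuous culture.
5. **Track biomass, nitrate and tissue albumin in at least three cultures per condition.** Continue to the planned harvest, because a first-week sample can entirely miss a later loss.
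6. **Calculate total yield as albumin per gram of fresh weight × harvested fresh weight.** Rank conditions on this figure. Auxin can reduce biomass, so content alone overstates its benefit.
7. **Harvest at the measured peak.** Expect it at roughly days 7–9, and do not borrow the schedule from flasks, which can keep accumulating product for longer. Browning medium and exhausted nitrate are warnings, but do not count on a nitrate feed to stop the decline.

The evidence on sugar is confined to one line, protein and promoter, at 1%. Test lower concentrations, other promoters or secreted products against a sugar-free control for the full run. The auxin response may also vary with the promoter. Non-photosynthetic plant cells still need their sugar.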